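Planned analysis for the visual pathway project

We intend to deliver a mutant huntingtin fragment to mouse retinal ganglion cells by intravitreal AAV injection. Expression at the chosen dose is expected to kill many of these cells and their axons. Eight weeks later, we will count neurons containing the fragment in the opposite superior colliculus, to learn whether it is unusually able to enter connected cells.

**Design.** One arm will receive GFP and huntingtin vectors together. The other will receive GFP and a harmless vector, with identical reporter dose, particle total, capsid, promoter and timing.

**Rationale.** GFP alone would leave the optic projection healthy and reveal nothing about dying axons. A co-injected reporter does reach target neurons when AAV-delivered P301L tau destroys the mouse lateral perforant pathway. Whether the visual pathway behaves likewise has to be checked.

**Outcomes.** For each mouse we will record collicular neurons containing each protein, ganglion cell survival and terminal loss. GFP appearing mainly with degeneration will show a nonspecific route. Similar labeling in both arms will suggest spillover or transfer from intact axons. Huntingtin appearing by itself could reflect poorer persistence or detection of GFP.

**Follow-up.** Any mechanistic claim will await in situ hybridization for transgene RNA in labeled neurons. Transcripts point to vector transfer, and their absence favors uptake if weakly transduced cells test positive.

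**Decision.** If collicular neurons contain GFP, we will not treat huntingtin-positive neurons as evidence of protein-specific spread.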